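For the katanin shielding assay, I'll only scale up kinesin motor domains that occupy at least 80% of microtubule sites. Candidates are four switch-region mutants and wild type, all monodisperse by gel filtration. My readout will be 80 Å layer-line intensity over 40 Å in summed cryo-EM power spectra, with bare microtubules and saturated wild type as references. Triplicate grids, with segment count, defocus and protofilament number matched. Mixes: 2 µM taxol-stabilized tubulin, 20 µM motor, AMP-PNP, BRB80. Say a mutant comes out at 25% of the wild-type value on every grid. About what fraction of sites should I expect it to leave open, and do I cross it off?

The 80 Å amplitude grows with ordered motor mass, and intensity is its square. After allowing for the bare reference, 25% of wild type therefore suggests about 50% occupancy, if motors are scattered randomly and sit as wild type does. Motors also contribute at 40 Å, so even that conversion is approximate.

Is every microtubule decorated alike? With cooperative binding, a quarter of the segments could be full and the rest bare, giving about the same summed power with 75% of sites open. Either arrangement would fail the cutoff.

But is a bound mutant equivalent to a bound wild-type head? The switch regions couple nucleotide state to tight, stereospecific docking, so AMP-PNP may not lock these mutants down. A head could remain attached while rocking or shifting, occupying a site but contributing little to the layer line. At 80% occupancy, each head would need about 60% of the normal amplitude to give this reading. That corresponds to roughly 12 Å of root-mean-square axial displacement. A disordered loop could not do it, but a loosely tethered head could.

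Do the controls exclude this? Matching segment count, defocus and protofilament number removes the main imaging differences, and agreement across grids argues against a freezing accident. Gel filtration makes aggregation unlikely, while tenfold excess motor rules out depletion. None of these distinguishes absent heads from mobile ones, and the wild-type reference calibrates only well-docked binding.

The missing measurement is bound mass. Pellet the same mixture through a cushion and quantify motor per tubulin dimer on a gel, alongside wild type and a blank without microtubules. Keep AMP-PNP in the cushion and the spin short, since rapid dissociation would lower the estimate.

Expect about half the sites to be open only if binding is random and rigid; the true fraction could be three quarters or very small. Keep the mutant until it has been pelleted, then scale it up if it reaches about 0.8 motor per dimer and cross it off if it falls clearly short.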